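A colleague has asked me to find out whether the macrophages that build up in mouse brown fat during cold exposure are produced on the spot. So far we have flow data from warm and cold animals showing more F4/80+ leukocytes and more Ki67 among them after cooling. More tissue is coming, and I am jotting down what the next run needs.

I cannot assume that the cycling cells are macrophages. F4/80 also stains the monocyte-derived dendritic cells that cold expands, and transcript data point mainly to dendritic cells as the dividers. That evidence is thin, so I will check directly. With eosinophils and monocytes gated out, I will separate CD64+MerTK+ macrophages from the remaining CD11c+MHCII+ dendritic cells, then compare counts and two-hour EdU labelling for each across temperatures. Only increased labelling within the macrophages themselves would let me say that cold makes them divide more.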